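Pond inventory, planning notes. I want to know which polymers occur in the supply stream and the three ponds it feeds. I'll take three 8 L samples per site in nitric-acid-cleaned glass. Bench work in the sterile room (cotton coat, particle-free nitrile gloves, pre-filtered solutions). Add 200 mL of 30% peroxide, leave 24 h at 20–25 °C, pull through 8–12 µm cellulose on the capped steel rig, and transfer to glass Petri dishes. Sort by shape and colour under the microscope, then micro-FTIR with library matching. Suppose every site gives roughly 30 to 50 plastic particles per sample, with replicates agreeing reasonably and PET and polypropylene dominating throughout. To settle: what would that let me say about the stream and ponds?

PET and polypropylene are common in both surface water and laboratories, so I would first ask whether handling could supply your counts. Shared background would give similar results everywhere, but so would one stream feeding three ponds. To account for the dominant polymers, contamination would need to add tens of particles per sample. With cleaned glass, filtered solutions, cotton clothing, a capped steel rig and a controlled room, my rough expectation is a few. That could explain a rare polymer, but probably not the main finding. A few filtered-water blanks carried through the whole procedure would put a number on it.

Your method also sets the scope. Visual selection and micro-FTIR miss many very small or transparent particles, and water samples omit what has settled. This makes the inventory incomplete without undermining the identifications.

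You could reasonably say that microplastics occur in the stream and all three ponds, at roughly 4 to 6 detected particles per litre before blank correction, with PET and polypropylene dominating the fraction you can recover and identify. Treat polymers seen only once or twice as tentative. The similarity between sites is consistent with supply by the stream, but does not establish it, since runoff or airborne deposition could also be shared.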